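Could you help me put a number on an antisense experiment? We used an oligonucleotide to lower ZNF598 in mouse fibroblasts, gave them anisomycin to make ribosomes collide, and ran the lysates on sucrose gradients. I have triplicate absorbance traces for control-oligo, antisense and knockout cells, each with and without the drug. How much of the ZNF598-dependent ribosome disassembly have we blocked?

Score the shift from polysomes into both 60S and 80S, which ZNF598 loss should suppress. Report halfmers, the shoulders from an extra 40S, separately. They persist in human knockouts, so scoring them understates inhibition.

Express polysomes, 60S and 80S as fractions of total ribosomal absorbance. For each, take Δ as anisomycin minus unstressed, then calculate inhibition as 100 × (Δcontrol − Δantisense)/(Δcontrol − Δknockout). Average those whose control and knockout responses differ well beyond replicate noise. The evidence comes from one human line, so confirm the directions in your mouse controls.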